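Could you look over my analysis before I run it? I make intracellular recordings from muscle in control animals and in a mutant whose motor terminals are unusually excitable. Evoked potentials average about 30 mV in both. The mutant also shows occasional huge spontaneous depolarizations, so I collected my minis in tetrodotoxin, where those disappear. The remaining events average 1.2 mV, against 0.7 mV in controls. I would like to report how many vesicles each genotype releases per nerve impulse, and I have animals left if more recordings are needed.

Do not divide by that 1.2 mV yet. At hyperexcitable terminals, minis can stay inflated after tetrodotoxin removes the giants, probably because some still contain several vesicles. Calcium-free saline, BAPTA-AM and taking the median are not reliable remedies either. If one vesicle really gives 0.7 mV, you would undercount release by about 40%. Get quantal size from evoked responses instead.

1. Keep your mean evoked amplitude at working calcium as V.
2. Without tetrodotoxin, lower calcium until about 80% of stimuli fail. Poisson statistics then predict that about 90% of successes are single vesicles. Titrate each genotype separately, because a concentration that suits controls can leave mutants releasing several vesicles at once. In fly larvae, start near 0.14 mM and expect that mutants may need 0.1 mM or less.
3. Give several hundred stimuli to collect about 100 successes. Stay well above threshold so that the nerve always fires, and accept only responses at the expected latency.
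4. Make an amplitude histogram. The center of the first peak above the failures is quantal size, q. The mean of successes would include multiple releases.
5. Calculate m_low = ln(trials/failures), which describes only that low concentration and is unreliable if failures are scarce.
6. For working calcium, use m = V/[q(1 − V/D)], where D is reversal potential minus resting potential. This roughly corrects for nonlinear summation, provided resting potential and input resistance are comparable between salines.

Then drop calcium further. Failures should rise and large responses dwindle while the first peak holds still. The mean low-calcium response, including failures as zeros, divided by m_low should approximate q. A larger value suggests that release is not independent.

The evidence for multivesicular minis is indirect, so let your histogram decide. A first peak matching control minis favors that explanation, whereas a persistently higher peak suggests truly larger quanta.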